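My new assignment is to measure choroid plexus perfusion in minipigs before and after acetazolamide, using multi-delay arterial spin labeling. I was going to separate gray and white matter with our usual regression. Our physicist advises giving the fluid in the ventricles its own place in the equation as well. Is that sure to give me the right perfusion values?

Without it, I would be counting any signal in cerebrospinal fluid (CSF) as plexus perfusion. So yes, I should add it, and it does give that signal somewhere else to go. It improves accuracy in simplified simulations that omit arteries, but that doesn't guarantee correct values in a pig. The familiar plexus shift of about 30% is a difference between fits, and belongs to smoothed 3 T scans of healthy adult humans.

I'll align the gray matter, white matter and CSF fractions, p, with the perfusion images. At every delay I'll estimate the compartment signals, m, from ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF, by least squares over 5 × 5 in-plane voxels. Perfusion will come from mGM. Although this drug reduces CSF secretion, I won't use mCSF to track exchange, since its peak arrives much too early.

I'll also calculate the drug effect with two tissues. If the answers agree, I'll present the three-compartment one. If they conflict, I'll keep the term, check my segmentation, match map blur to image blur, and present both.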